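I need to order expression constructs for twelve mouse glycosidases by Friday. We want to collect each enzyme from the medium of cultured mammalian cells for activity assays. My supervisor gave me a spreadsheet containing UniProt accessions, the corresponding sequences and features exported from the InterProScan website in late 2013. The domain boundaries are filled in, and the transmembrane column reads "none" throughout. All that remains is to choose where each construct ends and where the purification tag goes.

Normally I would keep any helix-free protein at full length and tag its C-terminus, but that assumes somebody actually looked for helices. In 2013, online InterProScan could return domains for an exact UniProt match while leaving out transmembrane predictions, an omission blamed on licensing. All twelve are exposed to this. An overlooked anchor would hold my enzyme in the cells while I tried to purify it from the medium.

Before ordering, I will put the unmodified sequences through TMHMM and SignalP themselves. There is no measured failure rate for the old service, so only retesting will tell me which rows are wrong. I will also compare both ends with transcripts and homologs in case an entry is a fragment.

The new predictions will set my boundaries. Where a C-terminal helix follows the catalytic domain, I will end the construct before it and put the tag there. An uncleaved N-terminal anchor gets replaced with a secretion signal. Complete proteins with a cleavable signal peptide and no anchor can stay full length. The spreadsheet's domain coordinates remain usable.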